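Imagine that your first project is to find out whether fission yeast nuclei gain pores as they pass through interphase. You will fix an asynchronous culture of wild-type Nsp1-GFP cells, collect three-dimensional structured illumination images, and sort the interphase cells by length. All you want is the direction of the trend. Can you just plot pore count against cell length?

Yes, you can. You would need more care if your groups carried different tagged nucleoporins, since such strains give reproducibly different counts, and that can pass for biology. But look at where your short and long cells come from. They share one wild-type culture and one tag. The rise through interphase shows up with various markers, so one is enough, and there is nothing to calibrate between strains. Keep your detection settings fixed, count the spots in each nucleus, and read the trend straight from your plot.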